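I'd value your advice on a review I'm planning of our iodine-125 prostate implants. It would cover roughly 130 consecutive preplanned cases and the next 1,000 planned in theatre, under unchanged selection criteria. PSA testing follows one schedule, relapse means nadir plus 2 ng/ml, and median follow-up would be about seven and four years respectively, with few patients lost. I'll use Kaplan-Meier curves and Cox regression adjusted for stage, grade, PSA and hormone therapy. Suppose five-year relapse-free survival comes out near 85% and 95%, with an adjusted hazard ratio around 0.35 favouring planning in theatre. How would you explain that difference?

Unequal follow-up would bias crude relapse counts, but Kaplan-Meier and Cox methods compare men at the same time since implantation. With a four-year median, roughly a few hundred of the later 1,000 should remain under observation at five years. Nadir plus 2 involves no backdating, testing is uniform and losses are few. Erasing the gap would require about two thirds of the later group's five-year relapses to go unrepresented, which ordinary administrative censoring will not cause. Truncating both groups at four years offers a simple check.

The cohorts are also sequential, so operator experience and drift in grading accompany the change of technique. Unchanged selection and covariate adjustment limit case-mix effects, and grading drift alone is unlikely to produce a nearly threefold hazard difference. Learning could contribute appreciably, particularly if the 130 were the centre's first implants. A steady improvement with case number would suggest learning, whereas a step at the changeover would favour technique.

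The likeliest explanation is a real improvement in five-year biochemical control through better dose coverage, because planning in theatre matches the gland's actual size and position. Post-implant D90 can test that explanation. The hazard ratio of 0.35 should be reported as an observational estimate that includes any benefit of accumulated experience.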